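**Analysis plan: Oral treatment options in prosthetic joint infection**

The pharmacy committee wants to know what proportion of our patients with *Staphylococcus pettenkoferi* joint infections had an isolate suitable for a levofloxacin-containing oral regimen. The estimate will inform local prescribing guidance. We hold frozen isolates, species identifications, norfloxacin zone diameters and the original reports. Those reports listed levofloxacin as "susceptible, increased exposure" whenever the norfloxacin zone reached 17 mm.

Eligibility will rest on measured levofloxacin minimum inhibitory concentrations (MICs), because the archived categories may overstate it. This species typically produces norfloxacin zones near 36 mm, allowing a resistant isolate to lose more than 10 mm and still pass.

1. We will select each patient's first isolate and flag passing zones below 30 mm as the likeliest misclassifications.
2. We will perform broth microdilution on flagged isolates first, then on all others, since the guidance concerns bone infection. This includes screen-positive isolates, which may resist only norfloxacin.
3. Following EUCAST version 15, MICs above 1 mg/L will count as resistant, and those above 0.001 up to 1 mg/L as eligible at increased exposure. Disagreements with the screen will be checked by gradient strip, with confirmed resistance prevailing.
4. We will divide eligible patients by all patients with an MIC and give an exact 95% confidence interval. Unrecoverable isolates will be listed separately as not determined.
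5. Because the 30 mm flag is unvalidated, we will plot zones against MICs and calculate the fraction of resistant isolates that passed the screen.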